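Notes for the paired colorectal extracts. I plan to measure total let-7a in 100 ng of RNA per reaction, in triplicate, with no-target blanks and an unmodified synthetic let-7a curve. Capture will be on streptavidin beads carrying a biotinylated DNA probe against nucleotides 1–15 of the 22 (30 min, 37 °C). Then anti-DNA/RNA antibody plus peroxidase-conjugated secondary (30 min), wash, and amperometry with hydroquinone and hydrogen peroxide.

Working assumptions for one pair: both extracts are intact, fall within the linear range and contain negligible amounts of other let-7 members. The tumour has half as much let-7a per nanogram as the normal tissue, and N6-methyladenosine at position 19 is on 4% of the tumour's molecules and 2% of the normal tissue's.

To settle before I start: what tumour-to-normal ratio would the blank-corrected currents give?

Let's draw the molecule on the bead. Nucleotides 1–15 pair with the DNA probe, and nucleotides 16–22 hang off as a single-stranded tail. The antibody binds the hybrid, peroxidase follows the antibody, and the current follows the peroxidase. Within the linear range, we should get a blank-corrected current proportional to the number of captured molecules.

Could methylation make some of those molecules count for less? N6-methyladenosine can weaken base pairing, and our standard is unmodified, so we should check. But position 19 sits four nucleotides beyond the end of the duplex, where it neither pairs with the probe nor forms part of the hybrid that the antibody recognises. We can also try the extreme case in which methylated molecules give no signal at all. The tumour then gives 0.5 × 0.96 and the normal tissue gives 1 × 0.98, for a ratio of 0.49. Even complete invisibility shifts our answer by only about 2%, and the real effect should be much smaller.

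What else might the antibody see in 100 ng of total RNA? Precursor let-7a contains the same sequence, but it is largely tied up in a hairpin that a short probe will invade poorly at 37 °C, and it is usually much scarcer than the mature form. The antibody can also bind double-stranded RNA to some extent, but that RNA would have to stay on the beads through washing. Either source would need to supply about a quarter of the normal tissue's specific signal, equally in both extracts, to move us to 0.6. Nothing here suggests that much.

So we should expect a tumour-to-normal ratio of about 0.50. The currents will report the twofold difference in total let-7a, the methylation difference will be effectively invisible, and the unmodified synthetic curve is suitable for the job.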